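Divide a resting brain scan into only 25 overlapping networks, and their connections can look denser and less consistent between people than with 100. The probable reason is that each coarse network must represent several signals with one time course, which creates links that aren't real.

Blood-flow imaging has a related difficulty. Its usual model lets grey and white matter carry signal, but forbids any from cerebrospinal fluid. The fluid's real signal is then counted largely as grey matter flow. Whatever a rigid model cannot represent turns up under another name.

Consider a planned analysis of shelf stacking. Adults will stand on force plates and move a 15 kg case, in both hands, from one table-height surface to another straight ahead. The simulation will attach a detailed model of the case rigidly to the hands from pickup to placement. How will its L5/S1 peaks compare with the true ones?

The rigid attachment is another structure adopted without a test, and the results must absorb what it excludes. Gradual sharing of weight with the surfaces, like the merged signals or the fluid, has no place in the model. It reappears as spinal load, making stacking look too demanding.

However detailed the case, forces modelled from its mass are unreliable in the first and last quarters of handling. Peaks may be up to about 25% too large, early at pickup and late at placement. That figure rests on little evidence, and other laboratories' results vary, so check rather than subtract it. Compare with instrumented handles, or require the maximum vertical pelvis residual to stay below 5% of peak net external force. Its whole-phase average can pass while the peaks are wrong.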